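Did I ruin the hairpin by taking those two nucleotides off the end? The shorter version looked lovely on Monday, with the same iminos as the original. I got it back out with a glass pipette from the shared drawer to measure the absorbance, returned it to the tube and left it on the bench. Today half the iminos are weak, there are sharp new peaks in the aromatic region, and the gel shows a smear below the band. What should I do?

Probably not. Monday's matching iminos show that the shorter hairpin folded properly. This looks like RNase contamination, most likely from the shared pipette or the cuvette, helped along by time at room temperature. Small fragments give sharp aromatic peaks, and a change in fold wouldn't explain the smear below the band.

Freeze the sample now. If your gel was native, run a little on a 20% urea gel beside any untouched stock to confirm the cleavage and see how much full-length RNA remains. If there's enough to rescue, extract with phenol and chloroform, ethanol precipitate, and purify on a denaturing gel. Buffer exchange alone won't do, because the concentrator retains the enzyme, and RNase A survives heating. If most is gone, remake the same construct.

Before risking the next batch, incubate spare intact RNA overnight at room temperature in fresh buffer, in your old NMR buffer, and in fresh buffer used to rinse the cuvette or another pipette from that drawer. Run these beside a frozen aliquot. Damage from a rinse implicates the glassware, while damage in the old buffer means replacing those solutions, including the D₂O. If all the incubated samples degrade, suspect the RNA stock or your water.

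Use a new NMR tube, or clean yours with RNase decontaminant and rinse it thoroughly with RNase-free water. Replace the cap too. Bake glass pipettes at 240 °C for at least four hours, but don't bake the NMR tube, which can warp. Exchange the RNA into fresh buffer with 0.1 mM EDTA, heat it while dilute to 95 °C for two minutes without magnesium, and snap cool before concentrating.

Record a 1D spectrum straight away and again the next day before committing to long experiments, and keep the sample cold between runs. For absorbance, take a microlitre with a filter tip before filling the tube, dilute it, and discard it after reading.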